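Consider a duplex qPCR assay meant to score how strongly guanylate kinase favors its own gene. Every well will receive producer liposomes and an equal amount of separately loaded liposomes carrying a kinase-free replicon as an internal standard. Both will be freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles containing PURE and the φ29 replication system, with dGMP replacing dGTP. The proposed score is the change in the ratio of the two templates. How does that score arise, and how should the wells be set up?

Begin with the copy numbers. Let P be the producer template's final copies divided by its initial copies, and let N be the same quantity for the kinase-free standard. The final template ratio divided by the initial ratio is then S = P/N.

Next, consider what sets each term. The kinase turns dGMP into dGDP, which the nucleoside diphosphate kinase in PURE converts to dGTP. Producers can therefore replicate, while the standard incubated alone cannot. If the benefit stayed in the liposome that made it, N would be one and S would equal P.

That assumption fails in these vesicles. Kinase-free DNA replicates substantially when producers share the well, even though it was enclosed separately. Nucleotides probably leak across the membrane, though fusion or temporary rupture could also pass contents along. P remains greater than N, but N is well above one, so S falls short of P by that factor. Loading less DNA cannot repair this by separating the genotypes, since they already start apart.

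The procedure follows from the need to increase P relative to N and to measure both.

1. Freshly coat beads with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. Holding these beads at −20 °C for over two days can impair the reaction.
2. Form the two populations separately and complete their freeze-thaw cycles.
3. Combine them 1:1, and set up the standard alone as well. Keep DNase outside the liposomes in every well.
4. Quantify each template before and after incubation, and calculate P, N and S.
5. Compare N in the mixture with N alone. Any extra amplification reflects support from producers.

Cholesterol makes S roughly twice as large over one such round, yet it only partly ties the benefit to the gene. Build the assay on the cholesterol membrane, and report S as an advantage over a competitor whose amplification you also measure.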